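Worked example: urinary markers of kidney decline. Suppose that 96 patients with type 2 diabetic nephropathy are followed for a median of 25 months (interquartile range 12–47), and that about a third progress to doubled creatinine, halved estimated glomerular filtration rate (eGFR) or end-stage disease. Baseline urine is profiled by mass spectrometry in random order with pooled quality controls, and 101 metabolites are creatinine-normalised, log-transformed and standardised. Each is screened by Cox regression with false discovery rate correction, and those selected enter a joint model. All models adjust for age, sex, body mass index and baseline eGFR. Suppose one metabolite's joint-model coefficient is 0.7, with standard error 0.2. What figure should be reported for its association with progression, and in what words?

A Cox coefficient is a log hazard ratio, so we exponentiate it: exp(0.7) is about 2.0. The 95% limits on the log scale are 0.7 ± 1.96 × 0.2, or 0.31 to 1.09, which become 1.4 to 3.0. Because the metabolite was logged and then standardised, the unit is one standard deviation of its log creatinine-normalised level. The ratio compares progression rates among patients still at risk, which differs from comparing their overall probabilities of progressing.

The metabolite was also chosen from 101 candidates using the same 32 or so events. False discovery correction limits spurious selections, but the estimates that survive tend to be too large, so the wording should state how this one arose.

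We should report: "Each standard deviation increase in the log creatinine-normalised metabolite level was associated with about twice the hazard of progression (hazard ratio 2.0, nominal 95% confidence interval 1.4–3.0), adjusted for age, sex, body mass index, baseline eGFR and the other selected metabolites. This estimate follows selection in the same cohort and may overstate the association."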